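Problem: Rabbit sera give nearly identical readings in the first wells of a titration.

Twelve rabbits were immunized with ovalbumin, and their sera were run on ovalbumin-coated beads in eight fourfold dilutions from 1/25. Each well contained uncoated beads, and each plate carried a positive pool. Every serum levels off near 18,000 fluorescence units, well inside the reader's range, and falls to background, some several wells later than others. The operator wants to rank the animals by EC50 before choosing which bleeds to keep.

Assessment: EC50 is suitable for these data.

It becomes misleading when polyclonal samples level off at very different heights. Each EC50 marks the midpoint of its own curve, so a low curve can score as well as one a hundred times taller. Such data need a readout that keeps height, such as the area under the curve. Here, however, every serum reaches about 18,000 units. The animals differ in how far their serum can be diluted before the signal falls, which is exactly what EC50 measures.

Action:

1. Subtract the uncoated-bead signal from the ovalbumin-bead signal in each well.
2. Fit each serum with signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope), where d is the reciprocal dilution. A shared Top is reasonable because the measured plateaus agree.
3. Plot each fit over its measured points. Check that the curve follows them and that there are points on both sides of the midpoint. Repeat any series with an evident pipetting error.
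4. Fit the positive pool in the same way and compare its EC50 between plates, so that drift is not mistaken for a difference between rabbits.
5. Report each EC50 as a reciprocal dilution with its confidence interval, and rank the sera from largest to smallest. A larger value means that the serum tolerates more dilution before losing half its signal.
6. Keep the highest-ranking bleeds. Treat sera as tied if they differ by no more than repeat titrations of the pool do.

The matching readings in the first wells need no repair. Those wells sit at a ceiling common to all twelve sera, so they cannot rank the animals, but they usefully anchor the top of the fit. The information needed for this choice lies in the descending part of each curve.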